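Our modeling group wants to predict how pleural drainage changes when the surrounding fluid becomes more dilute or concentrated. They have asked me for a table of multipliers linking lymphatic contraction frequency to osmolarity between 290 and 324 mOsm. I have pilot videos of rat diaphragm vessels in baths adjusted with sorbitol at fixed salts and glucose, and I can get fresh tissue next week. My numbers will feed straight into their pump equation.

I should collect new recordings with mannitol and build the table from those. Sorbitol has its own slowing effect on these vessels: replacing glucose with it costs about a fifth of the frequency at 16.5 mM and about half at 33 mM. In my pilots, its dose climbs with osmolarity, so the model would probably make drainage too sensitive. No baseline scaling can repair that.

1. I'll check my glucose concentrations, including the equilibration bath, against about 5 mM. High glucose can depress pumping, and I need levels that don't. Taking the base below 16.5 mM would require its own validation.

2. I'll prepare one stock of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM mannitol should give about 290, 308 or 324 mOsm, which I'll measure. NaCl stays fixed because removing it can nearly stop contractions.

3. At 37°C and constant osmolarity, I'll follow 5 minutes of glucose-only buffer with 20 minutes of mannitol control. Vessels kept in glucose-only buffer will show me how long the substitution holds.

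4. I'll budget for about 20 minutes of total mannitol exposure, or less if validation demands it. Specimens will therefore equilibrate in non-suppressive glucose-only buffer before 5 minutes at 308 mOsm with mannitol and up to 15 in a single test bath.

5. For every minute, I'll calculate the multiplier as test frequency over baseline, divided by the same ratio in time-matched mannitol controls. Peak and late values get separate columns, because dilution can speed the vessels and then slow them.

I'll label the table as acute and specific to rat diaphragm. Hyperosmotic responses vary between labs, and high mannitol isn't proven fully inert. Simulating hours of drainage would need validation over longer exposures.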